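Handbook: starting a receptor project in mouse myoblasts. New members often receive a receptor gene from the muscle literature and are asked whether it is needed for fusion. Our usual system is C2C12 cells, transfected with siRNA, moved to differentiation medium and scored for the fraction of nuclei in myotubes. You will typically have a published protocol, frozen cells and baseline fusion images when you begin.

Book no transfections until you have shown that the receptor is expressed. A published protocol does not establish this, and siRNA against an absent transcript can still disturb fusion through other targets.

1. Download control samples from several unrelated C2C12 RNA-seq studies, because these were not selected for your gene. Include differentiating cultures, which may switch it on.
2. Calculate 1,000,000 × receptor value / protein-coding total, and repeat for Tbp. A zero means little unless such modestly expressed genes are well detected.
3. Plan on another model if the receptor stays below roughly one part per million. Agreement among independent datasets outweighs one functional paper.
4. Run intron-spanning qPCR on our cells and the alternatives, because stocks differ. Include positive, no-template and no-reverse-transcriptase controls. Read raw Ct values, since fold changes conceal faint signals. Be wary of the mid-thirties or a lag behind Tbp of about five cycles or more.
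5. Check protein, using positive and negative lysates to expose antibody cross-reaction.
6. Begin only in cells with clear expression. Convincing evidence from our stock under assay conditions overrides the public tables.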